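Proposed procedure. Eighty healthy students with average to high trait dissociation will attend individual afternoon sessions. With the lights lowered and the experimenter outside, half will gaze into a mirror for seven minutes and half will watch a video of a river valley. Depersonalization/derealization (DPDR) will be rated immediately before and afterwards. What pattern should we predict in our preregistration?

Reviewer's comments. Your estimate is the gap between two things done to people, with nothing to show that either is inert. When the benchmark produces the outcome too, even an effective treatment struggles to stand out. An antiviral coating can look worthless beside bare steel for this reason, since prolonged wet contact with the steel alone depletes some viruses.

The river video is your steel. Under these conditions, passive nature viewing is itself a mild induction, and your participants are just the people whose DPDR it increases. Predict a rise in both groups, with a gap that understates the mirror's effect and may be undetectable. That could easily be misread as a failed induction. For a more informative prediction, amend the procedure as follows.

1. Make the control seven minutes of reading a neutral factual article, with the same room, lighting and solitude. Retain the video only as an extra arm.
2. Predict rising DPDR with mirror and video, and little change with reading, for which the evidence is thinner.
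3. Score absorption separately, and expect it to increase in all three.
4. Contrast reading with the other two arms, then video with mirror, and report each arm's change from baseline.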